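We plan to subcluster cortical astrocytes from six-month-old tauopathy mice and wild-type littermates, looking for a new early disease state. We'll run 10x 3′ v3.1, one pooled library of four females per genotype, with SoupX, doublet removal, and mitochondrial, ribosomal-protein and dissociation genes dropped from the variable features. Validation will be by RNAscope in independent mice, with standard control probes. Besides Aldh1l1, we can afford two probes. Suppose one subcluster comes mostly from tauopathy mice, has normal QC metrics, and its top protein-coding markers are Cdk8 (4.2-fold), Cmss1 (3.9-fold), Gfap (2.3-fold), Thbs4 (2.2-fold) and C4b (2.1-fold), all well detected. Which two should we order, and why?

Ranking by fold change would give us Cdk8 and Cmss1, but they make an odd pair: a Mediator kinase and a little-studied RNA-binding protein, rising almost equally. In mouse 10x data, both loci can collect reads derived from ribosomal RNA, particularly when introns are counted. With one library per genotype, a difference in rRNA carryover would look exactly like a genotype effect. Probes against their mature transcripts would then be testing RNA that never changed.

Would our cleanup have caught that? Dropping ribosomal-protein genes does nothing to misassigned rRNA, and these cells could have ordinary counts and mitochondrial fractions. SoupX subtracts an average ambient profile, so it can leave a cell-associated excess intact. Doublets and dissociation stress worry us less, since we address both and neither readily explains this pair. The rRNA explanation survives, and it could even be shaping the cluster boundary.

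The other three markers look like real astrocyte biology, although they also have a second explanation. Thbs4 is prominent in astrocytes around the subventricular zone and corpus callosum, where Gfap is normally high. Slightly deeper dissection of the tauopathy cortices could therefore enrich this population without any new disease state. Sections can settle that, which makes Thbs4 informative either way: we would see whether it appears in cortical grey matter or stays in its usual territory.

That leaves Gfap or C4b as its partner. Both rise in familiar reactive states, but Gfap would largely repeat the anatomical information, whereas C4b would connect the Thbs4 cells to a complement response.

We'll order Thbs4 and C4b. Before ordering, we'll recluster without Cdk8, Cmss1 and rRNA-associated features such as Gm42418 and Lars2, to confirm that the population holds together. We'll then score coexpression in Aldh1l1-positive cells per mouse in matched cortical regions, keeping white matter separate. We're fairly confident that the top two markers are technical, and much less sure that what remains is a new state.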